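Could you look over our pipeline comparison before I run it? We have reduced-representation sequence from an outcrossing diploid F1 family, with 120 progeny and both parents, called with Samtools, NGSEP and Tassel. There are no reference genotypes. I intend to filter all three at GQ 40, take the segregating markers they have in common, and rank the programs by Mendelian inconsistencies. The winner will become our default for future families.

That ranking could show a near tie while one program reports tens of times more false SNPs than another. Excess heterozygous calls mainly create variants at sites that are really monomorphic, and your shared marker list excludes those sites. GQ 40 also means different things in different programs, and even 99 does not guarantee protection.

Score everything each program reports instead.

First, exclude unrelated or badly sequenced samples, repetitive regions, and sites fixed for the alternative allele. After GQ filtering, retain sites genotyped in roughly 80% of samples or more.

Second, use the n genotyped samples at each site to obtain observed heterozygosity (Ho = heterozygotes/n) and minor allele frequency (MAF = minor allele copies/(2n)).

Third, assign classes from these statistics, which are more dependable than two parental calls.

| Site statistics | Cross | Errors to count |
|---|---|---|
| Ho <0.2 | AA×AA | All calls with the minor allele |
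| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor-allele homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous progeny, heterozygous parents |

Fourth, rerun across a range of cutoffs, taking calls in the two middle rows as mappable yield. Graph first-row errors against yield, since this is the comparison your plan lacks. Graph mappable errors against yield separately, and last-row errors against last-row calls. Select the program and cutoff by comparing errors at the same yield.

Finally, build maps from sites with consistent parents and Ho near 0.4–0.6, relaxing that window for small families. Verify that overall Ho gathers around 0, 0.5 and 1, mappable MAF around 0.25 and 0.5, and that linkage groups correspond to chromosomes.

The table cannot catch progeny falsely called heterozygous at mappable sites. Evidence on which programs overcall is also limited and based on old versions, so let your own curves set the default.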